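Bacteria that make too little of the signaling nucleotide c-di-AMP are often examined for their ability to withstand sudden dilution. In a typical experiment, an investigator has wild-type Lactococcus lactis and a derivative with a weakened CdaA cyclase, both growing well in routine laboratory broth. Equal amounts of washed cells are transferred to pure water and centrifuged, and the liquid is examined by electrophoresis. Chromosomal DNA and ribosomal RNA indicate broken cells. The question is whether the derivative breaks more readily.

Band intensity reflects how cells were grown as well as their genotype. Glucose-M17 (GM17), heart infusion and added NaCl can each stabilize a mutant against a later shock, so harvesting from routine broth may make the strains look alike. Confine protective media to stocks and starters.

For the final culture, combine 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter, omitting NaCl. Inoculate at 1:100 and grow to about OD600 0.5. Separate mutant cultures containing 0.05-0.2 M NaCl serve as rescue controls.

Collect 1.5 mL and wash in 0.1 M potassium phosphate, pH 6.5, with 10 mM MgSO4, then in tenth-strength buffer. Suspend the cells in 100 µL water and, within a minute, centrifuge at 17,000 × g for 3 minutes. Electrophorese 20 µL of supernatant. The unsalted mutant should release the most material.

Support for this procedure is limited and qualitative, and altered turgor is only the likely explanation. Compare several growth media before applying it to complete knockouts or other species.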